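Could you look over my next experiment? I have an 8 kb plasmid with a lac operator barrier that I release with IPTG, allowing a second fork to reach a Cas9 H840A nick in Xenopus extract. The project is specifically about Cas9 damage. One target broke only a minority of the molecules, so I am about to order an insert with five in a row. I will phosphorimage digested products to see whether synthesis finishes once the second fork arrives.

Incomplete collapse has a predictable effect on your signal: without repair, a collapsed fraction f leaves 1 − f/2 of the control. You can therefore correct for weak breakage. You cannot correct for an array that suppresses repair, as five adjacent targets can, presumably through retained Cas9. Keep your single target.

First, introduce nickase during the last ten minutes of licensing, and treat a nuclease-dead reaction identically. Make sure the barrier releases, because a lone collapsed fork is not expected to restart.

Next, estimate f in parallel reactions without the barrier, using early undigested DNA: f = 2L/(L + C), with L the linear and C the circular monomer signal.

Then collect products at about two hours, leaving time for convergence, and use phenol–chloroform because columns lose the largest molecules. Normalize the spanning fragment to a distant fragment and the nuclease-dead reaction. Compare about six replicates with the baseline, adjusted for replication efficiency.

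Evidence for single-site repair is variable, and delayed convergence needs its own check. Purified endonuclease-nicked repeats, kept open by flanking Tet repressor, would provide that positive control.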